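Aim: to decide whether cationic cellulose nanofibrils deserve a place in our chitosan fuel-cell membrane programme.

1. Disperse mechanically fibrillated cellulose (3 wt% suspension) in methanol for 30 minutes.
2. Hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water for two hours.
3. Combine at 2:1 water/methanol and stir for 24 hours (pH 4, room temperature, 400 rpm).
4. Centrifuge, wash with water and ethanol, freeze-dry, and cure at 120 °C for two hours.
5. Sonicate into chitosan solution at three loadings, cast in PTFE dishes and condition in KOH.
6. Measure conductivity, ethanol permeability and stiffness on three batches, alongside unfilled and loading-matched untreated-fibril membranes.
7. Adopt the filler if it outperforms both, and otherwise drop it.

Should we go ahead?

The decision is only meaningful if the fibrils entering the chitosan actually carry the quaternary ammonium groups.

Hydrolysis itself is a small concern, since two hours in water followed by a day at pH 4 should generate ample silanols. KOH conditioning should mainly exchange chloride for hydroxide, with little loss of ammonium groups under mild conditions. Freeze-drying and heating may aggregate the fibrils, but sonication offers some remedy, and dispersibility is fairly part of a filler's performance. The two comparison membranes also account for ordinary reinforcement by cellulose.

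The weak point is the order of operations in step 4. In a mostly aqueous, acidic mixture at room temperature, silanols form few lasting bonds to cellulose. The silane is held largely by hydrogen bonding, electrostatic attraction and association of its long alkyl chains. Covalent anchoring develops mainly when drying and heating remove water. Here the washes come first, and ethanol is a good solvent for this silane and its small oligomers. Much of the reagent could leave in the supernatants, with little remaining to cure. Using an excess does not prevent that loss. Some adsorbed or condensed material may survive, but no step measures it, so the trial could compare nearly unmodified fibrils with untreated ones and reject a cationic filler that was never made.

That false rejection is a substantial risk, though the extent of the loss is uncertain, so the work should go ahead with two changes. First, centrifuge, freeze-dry and cure before washing with water and ethanol, so that washing removes only what failed to anchor. Second, confirm retention before casting by measuring nitrogen and silicon against untreated fibrils, including a portion exposed to the KOH conditioning and rinsed. The adopt-or-drop rule should be applied only once the modification is shown to persist.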